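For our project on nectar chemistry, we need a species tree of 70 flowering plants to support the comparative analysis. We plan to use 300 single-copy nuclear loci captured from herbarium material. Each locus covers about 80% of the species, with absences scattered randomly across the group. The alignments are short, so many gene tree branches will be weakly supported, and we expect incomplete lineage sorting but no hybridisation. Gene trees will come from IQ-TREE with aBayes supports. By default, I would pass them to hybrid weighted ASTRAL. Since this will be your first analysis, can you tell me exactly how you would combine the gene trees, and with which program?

We have incomplete lineage sorting without hybridisation, which is the setting that quartet methods such as ASTRAL were built for. Their guarantee assumes accurate gene trees, and our short alignments won't provide those. Hybrid weighting addresses this by discounting quartets with weak support or long terminal branches, so we can keep the gene trees fully resolved without choosing a threshold for collapsing them.

Next we should check whether the gaps leave enough information. With 80% coverage and random absences, any four species occur together in about 0.8⁴, or 41%, of loci. That gives us roughly 120 gene trees per quartet, with no clade systematically starved of data, so there is little reason to switch to a method chosen for very sparse matrices. Paralogy would undermine the model, but these loci are single-copy. Herbarium damage tends to add noise and lengthen terminal branches, which the weighting already softens.

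We do need the program to read the supports correctly. An aBayes value runs from about one third, meaning no preference among three resolutions, up to one, so a bootstrap scale would give the wrong weights. We would put all 300 unrooted Newick trees in one file, with aBayes values as the internal node labels, and run wastral from the ASTER package as "wastral -B -i genes.tre -o species.tre". From memory, hybrid weighting is the default and -B selects the 0.333 to 1 scale, which the installed version's help text will confirm.

We would then root the result on the outgroup and report its local posterior probabilities. If the nectar models need branch lengths proportional to time, we would date that topology in the usual way.

A few very short branches may remain uncertain, but nothing here suggests an appreciable risk from your default. We would go ahead with hybrid weighted ASTRAL on the aBayes scale.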